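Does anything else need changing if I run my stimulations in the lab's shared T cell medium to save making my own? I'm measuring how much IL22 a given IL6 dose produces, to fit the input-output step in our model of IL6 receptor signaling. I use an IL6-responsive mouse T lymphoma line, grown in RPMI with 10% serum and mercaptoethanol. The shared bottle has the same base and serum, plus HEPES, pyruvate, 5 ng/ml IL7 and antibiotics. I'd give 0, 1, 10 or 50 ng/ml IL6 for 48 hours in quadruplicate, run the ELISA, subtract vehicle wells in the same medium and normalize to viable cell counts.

These cells have been growing in RPMI, serum and mercaptoethanol. On transfer to the shared medium they meet the same base and serum, so there is little adjustment there. HEPES, pyruvate and routine antibiotics are unlikely to reshape an IL6 response much at ordinary concentrations.

They also meet 5 ng/ml IL7, a biologically active dose, starting while they wait to be counted and plated. Can they sense it? The line does not need IL7 to grow, but that does not mean it lacks the receptor, which some T lymphomas retain. If it is present, JAK1, JAK3 and STAT5 become active within minutes, possibly before any IL6 arrives.

IL6 then signals through JAK1 and STAT3 in an already stimulated cell. STAT5 can induce feedback inhibitors of cytokine signaling and alter transcription at STAT3-responsive genes, while other effects of IL7 could support greater secretion. Over 48 hours, the IL22 produced per dose might rise or fall. The direction is uncertain, and there may be no effect, but either shift would enter your fitted parameters as a property of IL6 signaling.

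Would the vehicle wells remove it? They measure what IL7 does without IL6. If IL7 induces no IL22 alone but doubles the response to IL6, the vehicle wells look clean and the entire doubling survives subtraction. Viable counts correct for cell number, leaving any change in output per cell untouched. All four replicates would share the bias, so the curve could look excellent while describing a response to two cytokines.

Is it worth testing whether this line ignores IL7? A useful comparison would need IL6 dose responses in both media, taking two days and extra ELISA wells. It would also require making the very medium you hoped to avoid making, which takes only minutes and which you already need for maintaining the line.

Make up your usual RPMI with 10% serum and mercaptoethanol for the stimulations, and keep the doses, timing, vehicle subtraction and normalization as planned.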